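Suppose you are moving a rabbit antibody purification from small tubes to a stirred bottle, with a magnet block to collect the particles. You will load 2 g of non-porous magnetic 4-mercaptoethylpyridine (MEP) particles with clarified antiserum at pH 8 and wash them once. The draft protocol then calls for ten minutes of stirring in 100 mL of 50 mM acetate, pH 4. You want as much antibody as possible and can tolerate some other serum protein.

**1. How much of the bound antibody should the draft protocol release?**

Expect less than a fifth. The bottle holds 20 mg/mL particles, and at that concentration 50 mM acetate is a poor batch eluent. Bench experience suggests that taking it down to pH 3.5 gains nothing.

**2. Which change matters most, and what does it cost?**

Raise the acetate to 0.5 M, using roughly 0.08 M sodium acetate and 0.42 M acetic acid adjusted to pH 4. One ten-minute elution then frees about three-quarters, although purity drops from above 90% to around 75%. Keep the full 100 mL, since a slurry three times as thick retains about half its antibody.

**3. How should you settle the protocol before committing the bottle?**

Laboratories report differing results, so withdraw two equal portions of loaded particles and elute one at each strength, both at 20 mg/mL. Measure purity, eluate pH and antibody, using a specific assay that will not count albumin. Unless the weak buffer gives enough, elute the batch twice with 0.5 M acetate.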